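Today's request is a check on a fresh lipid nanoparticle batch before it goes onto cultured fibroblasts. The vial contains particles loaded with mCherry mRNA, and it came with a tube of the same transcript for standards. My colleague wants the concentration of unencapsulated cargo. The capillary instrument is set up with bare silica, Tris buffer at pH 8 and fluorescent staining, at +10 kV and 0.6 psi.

Ordinarily I would use those positive-polarity settings, whose weakness is that free plasmid runs together with stained DNA-loaded particles. A plasmid sample would call for suppressed electroosmotic flow and roughly −10 kV at the same pressure. This vial holds mRNA, though, and free mRNA separates from the particles under the existing conditions, so there is nothing to change. I will keep the bare capillary, run at +10 kV and 0.6 psi, and read the free transcript peak against matrix-matched standards, correcting for dilution as usual.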